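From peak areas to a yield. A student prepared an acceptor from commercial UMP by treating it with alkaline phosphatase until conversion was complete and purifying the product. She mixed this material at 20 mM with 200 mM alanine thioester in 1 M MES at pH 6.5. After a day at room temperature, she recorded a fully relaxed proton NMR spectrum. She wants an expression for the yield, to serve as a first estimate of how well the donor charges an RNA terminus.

A hasty answer would see UMP on the bottle and dismiss the yield as an underestimate. That objection applies when the acceptor still carries a 5′-phosphate monoester, which strongly suppresses reaction with thioesters in near-neutral water. The likely cause, inferred from reactivity trends, is that extra negative charge raises the diol's pKa.

Here the phosphatase removed that group. The acceptor is uridine, and nucleosides react comparably to the phosphodiesters found in RNA. The ordinary mass balance therefore gives the estimate she wants.

1. List the species. Uridine remains unreacted or becomes the 2′-ester, the 3′-ester or the bis-ester. Its newly exposed 5′-hydroxyl barely competes.

2. Relate signal to concentration. Every species has one H1′ proton, so each H1′ area equals that species' concentration multiplied by a shared constant, k. Take care to exclude the nearby uracil H5 signals.

3. Name the areas. Let U represent unreacted uridine, A the 2′-ester, B the 3′-ester, C the bis-ester and M any minor uridine species.

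4. Count the molecules acylated at the diol. Their concentration is (A + B + C)/k. The bis-ester counts once, because it represents one acceptor molecule.

5. Count all acceptor molecules. Their concentration is (U + A + B + C + M)/k.

6. Divide the first concentration by the second. The constant cancels, leaving yield = (A + B + C)/(U + A + B + C + M).

She can use this fraction as it stands, expecting around 20–25% for a simple alanine donor.

Agreement between model and RNA has been mixed across laboratories, so the last step is to check it. She should treat a labelled RNA duplex with the same donor and measure charging on a cold denaturing gel near pH 5. A single strand would overstate terminal charging because its internal hydroxyls also react.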